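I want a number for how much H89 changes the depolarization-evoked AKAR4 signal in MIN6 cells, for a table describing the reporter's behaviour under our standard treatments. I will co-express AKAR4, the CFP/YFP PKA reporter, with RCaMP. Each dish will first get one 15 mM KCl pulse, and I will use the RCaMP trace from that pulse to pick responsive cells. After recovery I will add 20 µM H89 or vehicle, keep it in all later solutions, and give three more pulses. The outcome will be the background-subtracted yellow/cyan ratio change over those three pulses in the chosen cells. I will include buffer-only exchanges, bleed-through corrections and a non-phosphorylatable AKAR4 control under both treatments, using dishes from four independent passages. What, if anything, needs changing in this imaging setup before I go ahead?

The yellow/cyan ratio will move with anything that affects the two channels unequally, whether or not AKAR4 is phosphorylated. Depolarization can shift intracellular pH and dim YFP, repeated imaging can bleach the fluorophores at different rates, and 20 µM H89 might add some fluorescence inside cells that background subtraction would miss. The non-phosphorylatable reporter has the same fluorophores and gets both treatments, so it should reveal any of these. RCaMP light leaking into the yellow channel would be especially deceptive because it rises with every pulse, but I have bleed-through corrections for that, and the buffer exchanges cover movement and focus shifts.

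Cell selection could have biased the comparison if I picked on AKAR4 amplitude or on responses after adding drug. I am picking on calcium before either treatment, and leaving that pulse out of the outcome, so cells that H89 silences stay in the analysis. Any drift back from an unusually good first response, or rundown across pulses, should also occur with vehicle. Keeping H89 in every later solution removes the concern about washout.

H89 is not selective at this concentration, and it could reduce calcium entry through effects on ion channels as well as inhibit PKA. It may also lower resting phosphorylation and so move the ratio from which each pulse starts. These would matter if I were claiming to measure the fraction of the response lost through direct PKA inhibition. My table only asks how the evoked reporter signal changes under this treatment, and both effects are legitimately part of that number. I expect a smaller response with H89, though I can't predict how much smaller.

I am fairly sure nothing needs changing. I will go ahead across the four passages and report the result as the effect of 20 µM H89, relative to vehicle, on the AKAR4 response in KCl-responsive MIN6 cells.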